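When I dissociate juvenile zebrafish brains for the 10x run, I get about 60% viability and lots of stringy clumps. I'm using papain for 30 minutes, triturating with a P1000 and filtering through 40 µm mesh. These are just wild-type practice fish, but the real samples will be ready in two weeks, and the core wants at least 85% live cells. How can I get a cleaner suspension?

My best bet is that trituration is rupturing cells, and their released DNA is making the strings. Add DNase I and handle the tissue more gently.

- Dissect into ice-cold medium, mince, and start digesting within about 20 minutes.
- Use cysteine-activated papain at about 20 U/mL with 100 U/mL DNase I at 28 to 30°C. DNase needs magnesium and calcium, so check your buffer.
- Triturate with about ten slow strokes of a wide-bore tip, then a fire-polished pipette, avoiding bubbles. Let chunks settle, collect the supernatant and rework only the remainder.
- Stop with cold ovomucoid inhibitor and spin at 300 g for five minutes at 4°C.
- Wash twice in PBS with 0.04% BSA to remove DNase before loading, filter through prewetted mesh, and keep on ice.

On your practice fish, compare 15 and 30 minutes of digestion. Persistent chunks suggest underdigestion or tired papain, while easy dispersal with poor viability suggests overdigestion. Count with acridine orange and propidium iodide, since debris confuses trypan blue, both before and after washing to locate the losses.

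If you remain below 85%, sort calcein-positive, dye-excluding cells through a 100 µm nozzle, allowing for losing half. Nuclei are a good fallback if you can spare cytoplasmic transcripts. Rehearse once with the core, including the wait before loading.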